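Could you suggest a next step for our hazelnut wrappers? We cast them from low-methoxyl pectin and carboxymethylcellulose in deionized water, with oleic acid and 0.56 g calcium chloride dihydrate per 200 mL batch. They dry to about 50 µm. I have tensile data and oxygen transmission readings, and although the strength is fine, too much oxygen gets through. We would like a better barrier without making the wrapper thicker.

Replace the chloride with 0.71 g anhydrous calcium propionate, which supplies the same amount of calcium. Your present salt acidifies the blend to roughly pectin's pKa of 3.5, so about half the potential binding groups carry no charge. Weakly basic propionate brings it near pH 4.8. The extra ionized groups probably explain why such films pass less oxygen at similar strength.

Not every laboratory sees this benefit. Before adopting it, make several wrappers with each salt, measure the solution pH, and test at your storage humidity, multiplying each permeance by film thickness.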